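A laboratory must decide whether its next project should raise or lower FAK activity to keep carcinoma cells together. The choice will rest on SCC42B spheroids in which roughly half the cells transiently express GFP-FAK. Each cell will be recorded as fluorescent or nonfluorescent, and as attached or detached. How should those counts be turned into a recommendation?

Take the baseline from separate, matched GFP-only spheroids. Let D be detached cells divided by cells counted, and p the fluorescent fraction. Then

D(all) = pD(positive) + (1 − p)D(negative).

With equal p, subtracting control from test gives

ΔD(all) = pΔD(positive) + (1 − p)ΔD(negative).

The shortcut D(positive) − D(negative) assumes that negative cells stay at baseline, so that ΔD(negative) = 0. Here that assumption fails: negative cells supply most of the added shedding, making the shortcut negative while ΔD(all) is positive. Calculate all three differences per transfection, and choose the project's direction from ΔD(all).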